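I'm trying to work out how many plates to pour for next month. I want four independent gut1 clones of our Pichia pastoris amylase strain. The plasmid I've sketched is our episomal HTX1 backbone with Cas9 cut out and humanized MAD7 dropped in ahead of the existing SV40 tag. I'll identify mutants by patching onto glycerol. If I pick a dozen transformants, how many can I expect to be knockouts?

First I need to replace SV40 with the nuclear localization signal from Pichia's own Set7, on the C-terminus. As sketched, my dozen colonies would probably include no knockouts, because human-codon MAD7 with SV40 gives few or no GUT1 mutants in this vector. Its good record with Cas9 doesn't help me. Set7 edits far better. It might keep nuclear MAD7 below toxic levels, or improve import or stability, but I needn't know which.

Even then, I should expect anything from about two to eleven mutants per dozen, depending on the human codon optimization. So I'll copy a sequence that already works well with Set7 and tell the vendor to leave it untouched. If I can't find one, I'll compare several.

I'll use Inscripta's E. coli scaffold and a proven GUT1 guide with a TTTN PAM, and transform 100 ng each of the Set7 and SV40 plasmids together in one session, in separate cuvettes. Mutants should struggle on 1% glycerol minimal medium and look normal on YPD. I'll pour enough of both for 40 random colonies per plasmid.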